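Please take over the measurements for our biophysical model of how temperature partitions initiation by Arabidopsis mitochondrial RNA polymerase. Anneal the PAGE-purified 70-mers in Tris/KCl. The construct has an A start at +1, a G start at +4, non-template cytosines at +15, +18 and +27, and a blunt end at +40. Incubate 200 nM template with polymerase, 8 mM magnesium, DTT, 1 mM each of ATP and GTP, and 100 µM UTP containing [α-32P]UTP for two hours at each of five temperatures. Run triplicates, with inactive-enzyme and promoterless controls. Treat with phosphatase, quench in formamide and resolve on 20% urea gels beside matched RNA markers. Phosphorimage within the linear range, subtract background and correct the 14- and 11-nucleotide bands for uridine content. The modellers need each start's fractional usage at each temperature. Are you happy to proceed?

The gel reports RNA length, which identifies the start only if every transcript ends at the same position. Without CTP, polymerase should stall after +14, giving 14 nucleotides from the A start and 11 from the G start. The question is how well that stop holds.

Two hours with millimolar ATP and GTP gives considerable opportunity for misincorporation at +15, and trace CTP in the nucleotide stocks would have the same effect. A polymerase that escapes will next stall after +17. From the A start, that produces a 17-mer, but from the G start it produces a 14-mer, just where you intend to count A starts. You could therefore see a convincing 14-nucleotide band with no initiation at +1 at all. Because bypass probably varies with temperature, it could imitate the very shift being modelled.

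The inactive-enzyme and promoterless controls would not expose this, since the misleading product needs both active enzyme and promoter. Markers cannot reliably identify RNAs of equal length, and the uridine correction assumes that you already know their sequences. Bands at 17, 23 or 26 nucleotides would warn of bypass without directly telling us how much of the 14-mer was misassigned.

Other concerns are less troubling. Phosphatase removes mobility differences due to terminal phosphates while preserving the internal label. Initiation at the blunt end should appear in the promoterless control, and a general change in enzyme activity with temperature should largely cancel in the fractions.

I would proceed with one change, which is to identify starts by their first nucleotide. Replace labelled UTP with [γ-32P]ATP and [γ-32P]GTP in parallel reactions at unchanged nucleotide concentrations, which also means omitting phosphatase and the uridine correction. Only the initiating nucleotide retains its γ-phosphate, so we can sum each start's stalled and read-through products and correct for specific activity, accepting longer exposures. I am confident the overlap is a real risk, although I cannot predict its size.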